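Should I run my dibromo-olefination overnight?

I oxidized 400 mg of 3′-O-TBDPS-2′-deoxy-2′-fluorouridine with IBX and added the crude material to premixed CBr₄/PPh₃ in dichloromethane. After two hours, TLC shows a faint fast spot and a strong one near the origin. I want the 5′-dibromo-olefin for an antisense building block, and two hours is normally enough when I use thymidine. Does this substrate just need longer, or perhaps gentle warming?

Unlike thymidine, base-unprotected 2′-fluorouridine tends to give a polar dead end in this sequence, so neither waiting nor warming will help. The uracil may react with the 5′-aldehyde, though this is unconfirmed.

Restart with N3 benzoylated. Dimethoxytritylate the 5′-hydroxyl, then use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in room-temperature pyridine for 3–4 hours. Remove the trityl, check by NMR that the imide NH is absent, and repeat your two reactions on a small portion. You can expect roughly half of that protected alcohol to become dibromo-olefin.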